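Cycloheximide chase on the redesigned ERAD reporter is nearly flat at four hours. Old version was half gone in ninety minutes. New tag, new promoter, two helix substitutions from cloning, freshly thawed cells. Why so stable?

I'd suspect the helix substitutions first, especially if that helix is the degron.

- Losing a polar membrane residue or disrupting an amphipathic face can prevent recognition, so revert both.
- A stronger promoter can saturate ERAD. Try five- to tenfold less DNA.
- The tag may mask a terminal degron or survive as a stable fragment. Check band size, then move it or restore the old one.
- The cells or cycloheximide may be off. Allow two or three passages and make fresh stock.

Chase both reporters side by side at 0, 45, 90 and 240 minutes with 100 micrograms per mL cycloheximide. If both are flat, blame the cells or drug. If only the new one is, even at low expression, return to the old construct and add one change at a time.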